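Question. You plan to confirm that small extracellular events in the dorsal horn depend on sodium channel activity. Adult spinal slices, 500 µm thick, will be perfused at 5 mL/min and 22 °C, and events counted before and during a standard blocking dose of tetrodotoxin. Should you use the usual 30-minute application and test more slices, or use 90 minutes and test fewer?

Model answer. Judging a treatment at one fixed time can make a delayed effect look like no effect. For that to happen, however, the treatment must act more slowly than the schedule allows.

Thick, cool spinal slices can meet that condition with the Ih blocker ZD7288. At 10 µM it can need 70–90 minutes for nearly complete block, so early readings make dependent neurons seem resistant. That drug calls for measuring firing at 85–90 minutes, or at a time calibrated against the current itself.

This experiment uses tetrodotoxin, for which 30 minutes suffices in the same preparation. There is no unfinished block for the deadline to cut short, and another hour would only cost slices. I would record a stable baseline, apply tetrodotoxin for the usual 30 minutes and count events at the end.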